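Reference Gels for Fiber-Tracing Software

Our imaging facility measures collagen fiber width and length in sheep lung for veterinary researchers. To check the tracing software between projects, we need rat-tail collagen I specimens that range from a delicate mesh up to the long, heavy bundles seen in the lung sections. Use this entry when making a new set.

1. For the coarsest specimen, mix neutralized collagen with 8 kDa polyethylene glycol (PEG) to about 200 mg/mL, or 100% fractional volume occupancy. Such crowding lengthens and thickens fibers.
2. Set it at 37 °C for an hour. Merely chilling plain collagen to 4 °C bundles it less.
3. For smaller fibers, use 35–1000 kDa PEG at unchanged occupancy. Its greater viscosity may impede assembly.
4. Omit PEG from one specimen, since that gives the finest mesh.
5. Rinse twice with PBS to remove PEG, then verify the ranking microscopically, as it is not widely replicated.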